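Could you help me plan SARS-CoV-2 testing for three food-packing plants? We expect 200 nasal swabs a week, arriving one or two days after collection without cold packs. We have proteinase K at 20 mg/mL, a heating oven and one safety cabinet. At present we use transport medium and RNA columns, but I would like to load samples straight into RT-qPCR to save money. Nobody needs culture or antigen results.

The most useful change is to have each swab land in protease at the plant. Waiting until receipt exposes the RNA to nasal RNases and sends every tube through your cabinet before heating.

1. Mix 4 mL of your stock with 196 mL of nuclease-free water and dispense 1 mL portions. These keep for roughly two weeks on the shelf without buffer or additives.
2. Within three days of swabbing, heat the unopened tubes for 30 minutes at 37°C, followed by 30 minutes at 75°C. Maintain full precautions until inactivation is demonstrated in your oven and tubes.
3. For direct testing, confirm that no protease activity remains. This liquid can make up about two-thirds of the reaction, while transport medium inhibits beyond roughly 5–10%. Expect signals two to three cycles later than with concentrated, purified RNA, and keep columns where sensitivity matters most.
4. Because the supporting evidence is slight, test new and stored tubes with nasal fluid and a weak virus spike at your warmest shipping temperature. Confirm performance on paired patient swabs before launch.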